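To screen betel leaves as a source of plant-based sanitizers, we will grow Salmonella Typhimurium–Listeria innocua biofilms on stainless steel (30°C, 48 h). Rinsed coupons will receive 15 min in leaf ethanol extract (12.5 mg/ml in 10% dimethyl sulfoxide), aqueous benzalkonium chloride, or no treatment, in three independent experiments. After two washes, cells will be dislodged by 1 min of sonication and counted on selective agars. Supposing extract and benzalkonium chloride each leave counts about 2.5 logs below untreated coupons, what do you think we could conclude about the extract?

My first thought is that the extract comes with 10% dimethyl sulfoxide, which the untreated coupons never see. To explain 2.5 logs, the solvent would have to kill or detach about 99.7% of the cells. These bacteria tolerate that concentration well for 15 minutes, particularly in a biofilm, so I would expect a few tenths of a log at most. A solvent-only coupon would confirm this.

Following the cells onward, I see that any loosened by treatment leave with the liquid and washes, possibly alive. Those losses count as cleaning, but I cannot separate them from killing. The washes also remove most of the sanitizer, making substantial inhibition on the plates unlikely. Sonication leaves some cells on the steel, but recovery would have to fall roughly 300-fold after treatment to create this result, which is implausible.

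Finally, injured survivors may fail to grow on selective agar. My rough estimate is a few tenths of a log to one log, which could blur the ranking of the treatments but is unlikely to erase either effect. A nonselective recovery step would measure it.

I would conclude that the extract has real antibiofilm activity, reducing recoverable attached cells about 300-fold, comparably to benzalkonium chloride at the concentrations tested. It merits follow-up as a sanitizer, with the reduction reported as killing, injury and removal combined.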